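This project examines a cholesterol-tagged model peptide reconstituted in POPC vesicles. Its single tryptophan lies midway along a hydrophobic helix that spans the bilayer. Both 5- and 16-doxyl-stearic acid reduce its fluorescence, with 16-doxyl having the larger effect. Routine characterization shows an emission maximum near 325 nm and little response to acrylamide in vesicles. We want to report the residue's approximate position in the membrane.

**Rationale.** Doxyl comparisons can mislead when a lipid tag holds an otherwise soluble peptide at the surface. The warning sign is quenching by 16-doxyl alone, probably because that group can reach the interface. Here the tryptophan belongs to a membrane-spanning helix and responds to both probes. Its blue emission and protection from acrylamide also support insertion. Conventional depth analysis is therefore appropriate.

**Calculation.** We will subtract vesicle blanks and correct intensities for dilution and inner-filter effects. For each probe, we will fit the linear range to I₀/I = 1 + Ksv[Q], where I₀ and I are the intensities without and with quencher. We will express [Q] as the concentration in the membrane, so that unequal partitioning does not bias the comparison. The two quenching constants will be compared across replicate preparations.

**Reporting.** A reproducibly larger constant for 16-doxyl will place the tryptophan in the hydrocarbon core, nearer that probe's nominal depth. We will give an approximate region, because both the labels and the residue move. No further localization experiments are planned.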